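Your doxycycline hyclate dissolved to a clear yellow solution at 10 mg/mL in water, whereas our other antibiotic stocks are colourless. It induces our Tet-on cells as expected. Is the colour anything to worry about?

No, that's the right colour. Doxycycline hyclate is a yellow powder, like other tetracyclines, and gives a clear yellow solution at 10 mg/mL. Since it also induces your cells as expected, carry on using it.

To keep it working well:

- Filter-sterilise it and store small aliquots at -20 °C, protected from light.
- Refresh it in the medium about every 48 hours during long inductions.
- Replace the stock if it turns brown or cloudy, or if induction weakens.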